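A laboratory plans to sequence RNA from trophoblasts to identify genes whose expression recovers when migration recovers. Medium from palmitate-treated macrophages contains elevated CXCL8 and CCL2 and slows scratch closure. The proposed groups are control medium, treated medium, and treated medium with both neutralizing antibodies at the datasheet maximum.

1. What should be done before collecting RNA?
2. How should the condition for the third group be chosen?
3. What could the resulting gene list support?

**Answer 1.** Titrate the antibodies in scratch assays, individually and together, in both media. Migration apparently requires some CXCL8 and CCL2, so the maximum dose could yield RNA from slow, chemokine-deprived cells mislabeled as recovered. Start with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, including isotypes matched for total IgG and a serum positive control.

**Answer 2.** Pick the condition that takes away only the excess. Using percentage closure, compute (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Use the lowest dose approaching 1 that does not slow cells in control medium. Check it and flanking doses on independent batches, including those destined for sequencing, and retitrate if their chemokine content differs.

**Answer 3.** It could identify genes associated with restored closure, provided closure really recovered. It would not establish recovery of invasion or tube formation, which need their own titrations. The proposed optimum at intermediate chemokine levels also rests on little evidence, so test graded recombinant chemokines in control medium before building conclusions on it.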